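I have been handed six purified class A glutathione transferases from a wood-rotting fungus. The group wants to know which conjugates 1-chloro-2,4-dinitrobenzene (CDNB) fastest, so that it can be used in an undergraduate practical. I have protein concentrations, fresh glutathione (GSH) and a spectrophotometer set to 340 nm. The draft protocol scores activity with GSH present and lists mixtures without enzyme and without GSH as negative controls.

Before I accept those controls, could the GSH-free mixtures contain activity that I ought to count? They could if the substrate were 4-methylumbelliferyl acetate. Fungal class A enzymes can cleave that ester slowly on their own, and GSH accelerates some isoforms while making others undetectable. For that assay I would score the two conditions independently.

But my substrate is CDNB, and the absorbance at 340 nm comes from its glutathione conjugate. That product cannot form without GSH. The controls are valid, and I can follow the draft.

1. I will prepare 1 mL reactions containing 1 mM GSH in 100 mM potassium phosphate, pH 6.5, at 25 °C.

2. I will add enzyme and start each reaction with CDNB at a final concentration of 1 mM, keeping the ethanol from the stock low and equal throughout.

3. I will run both controls alongside. The enzyme-free blank matters most, because GSH and CDNB react spontaneously. The GSH-free mixture should stay essentially flat.

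4. I will record absorbance for three to five minutes in triplicate, take the initial linear slope and subtract the enzyme-free slope.

5. I will divide the corrected change per minute by 9.6 mM⁻¹ cm⁻¹ and the 1 cm path length to obtain mM per minute. Multiplying by the volume in mL gives µmol per minute, and dividing by the milligrams of enzyme gives specific activity.

6. I will repeat with half as much enzyme to confirm that the corrected rate halves, and then rank the six proteins.

Any isoform that does not exceed the blank will go down as having no detectable CDNB conjugation under these conditions. That leaves open whether it binds ligands or accepts other substrates, but the practical depends on neither. I will recommend the enzyme with the highest reproducible specific activity.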